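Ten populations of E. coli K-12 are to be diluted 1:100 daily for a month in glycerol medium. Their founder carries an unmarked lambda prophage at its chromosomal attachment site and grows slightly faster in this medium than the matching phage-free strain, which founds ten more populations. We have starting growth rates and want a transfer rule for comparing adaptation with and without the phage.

Most people would simply dilute each culture into fresh medium, and we can derive whether that suffices from how cells inherit the phage.

Regrowth after a 1:100 dilution takes log₂(100), or about 6.6, generations, so thirty transfers give roughly 200. Let q be the chance that a carrier's daughter lacks the phage. With equal growth and no reinfection, each generation multiplies the carrier fraction by 1 − q. After g generations, that fraction is P = (1 − q)^g.

For an unselected phage outside the chromosome, such as M13, falling copy number can make q appreciable. This probably explains why such phages disappear during passage and why adding about 1% uninfected ancestor each time can maintain them.

Here, however, lambda sits in the chromosome and is copied and passed on with it. Spontaneous curing is rare, so q is nearly zero and P stays near one. Adding ancestor would only introduce needless gene flow.

The usual rule therefore stands. Transfer 2 µl into 198 µl daily, confirm the prophage in the final stocks by PCR, and compare growth gains between the groups.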